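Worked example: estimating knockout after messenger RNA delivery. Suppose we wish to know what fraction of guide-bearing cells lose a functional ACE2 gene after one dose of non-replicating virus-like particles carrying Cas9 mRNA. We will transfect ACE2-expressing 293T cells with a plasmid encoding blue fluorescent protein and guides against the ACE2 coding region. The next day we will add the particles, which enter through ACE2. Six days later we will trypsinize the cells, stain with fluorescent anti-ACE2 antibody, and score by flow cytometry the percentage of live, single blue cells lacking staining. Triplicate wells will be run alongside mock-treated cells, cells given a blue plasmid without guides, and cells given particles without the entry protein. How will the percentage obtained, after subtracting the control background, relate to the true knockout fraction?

Scoring knockout by lost staining works best for a stable surface marker in dividing cells. It assumes that old protein has cleared, that unedited cells still stain, and that the gate represents the cells you care about. Six days of 293T growth should dilute old ACE2 many times over, and any receptor internalised during entry of a single, non-replicating dose should long since have been replaced.

Trypsin deserves a thought because it can cleave ACE2. To spoil the measurement, it would have to push much of the unedited population into the negative gate. A brief, promptly quenched treatment of strongly expressing cells will probably leave enough signal, and your identically harvested controls will show this directly. If they separate poorly from unstained cells, switch to EDTA detachment, because subtraction cannot restore a lost window.

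The blue marker is also transient. Cells still blue a week after transfection tend to be those that received more plasmid, so they may be somewhat better edited than all the cells originally transfected. This would matter greatly only if guide supply, more than particle delivery, limited editing. Guides should be plentiful one day after transfection, so I would expect a modest bias.

Finally, staining reports protein, so an in-frame edit that destroys function but preserves the epitope is missed. Most disabling edits are frameshifts, making this a modest underestimate. A cell that retains one working copy stays positive, which is correct for your definition.

Your corrected percentage should therefore be a reasonable estimate of complete functional knockout among the blue cells, probably slightly low, and lower than the fraction carrying any edit. Use the no-guide cells given particles as background. If that background is appreciable, calculate (test − background)/(100 − background), since simple subtraction undercounts: 40% against a 10% background means about 33% knockout.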